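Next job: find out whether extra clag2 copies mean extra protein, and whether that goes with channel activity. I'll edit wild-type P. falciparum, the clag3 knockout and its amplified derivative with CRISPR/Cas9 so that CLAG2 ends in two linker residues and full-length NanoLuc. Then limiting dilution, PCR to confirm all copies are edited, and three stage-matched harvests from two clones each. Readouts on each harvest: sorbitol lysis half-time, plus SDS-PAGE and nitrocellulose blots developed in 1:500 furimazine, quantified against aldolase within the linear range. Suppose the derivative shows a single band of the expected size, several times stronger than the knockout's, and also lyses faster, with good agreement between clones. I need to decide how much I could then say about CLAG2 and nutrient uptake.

NanoLuc adds 19 kDa to a protein of roughly 160 kDa, so it could conceivably hinder CLAG2 trafficking or function. However, the related CLAG3 tolerates C-terminal additions, and every copy in all three lines carries the same tag. Serious impairment would tend to erase a CLAG2-dependent difference, whereas your tagged derivative still lyses faster. Comparing half-times with the untagged parents would reveal any partial effect.

The blot requires NanoLuc to refold after SDS, which this small enzyme does well enough, and identical fusions should recover similarly. Furimazine at 1:500 is roughly 10 µM, or tens of nanomoles per bath, against perhaps femtomoles of enzyme. Local depletion would compress a severalfold difference, and your linear range covers that. Likewise, sorbitol lysis takes roughly minutes to tens of minutes against seconds for mixing, so faster uptake should be resolvable.

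The real limit is that the derivative may carry co-amplified genes or other changes, which both clones would inherit.

You could say that clag2 amplification is accompanied by severalfold more full-length CLAG2 and greater sorbitol permeability in the clag3-null background, supporting a contribution of CLAG2 to the nutrient channel. Report permeability as reciprocal half-time, without expecting it to scale with total protein, since RhopH2, RhopH3 or membrane delivery may become limiting. To claim that the extra CLAG2 causes the increase, knock it down in the derivative or overexpress it in the knockout.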